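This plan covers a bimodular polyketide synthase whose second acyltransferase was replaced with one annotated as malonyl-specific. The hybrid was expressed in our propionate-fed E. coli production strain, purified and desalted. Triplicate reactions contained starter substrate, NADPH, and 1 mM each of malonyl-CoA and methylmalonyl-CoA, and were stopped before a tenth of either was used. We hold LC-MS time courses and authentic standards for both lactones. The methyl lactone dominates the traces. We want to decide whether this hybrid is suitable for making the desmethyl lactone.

The natural first step is to read the product ratio as the module's selectivity, and that is what we will do.

That reading can fail for products made inside propionate-fed E. coli, where methylmalonyl-CoA is boosted and malonyl-CoA is scarce. There, even a malonyl-specific domain can give mostly methyl product, so it needs testing with MatC, MatB and fed malonate. Our products were made by desalted enzyme given equal amounts of both extenders, neither of which ran low. In the relation desmethyl/methyl ≈ S × [malonyl-CoA]/[methylmalonyl-CoA], the supply term is close to one, so the product ratio estimates the selectivity S directly.

We will convert peak areas to molar concentrations with the standards, fit an initial rate for each lactone, and divide the desmethyl rate by the methyl rate. We will report both rates, their ratio and the spread among replicates.

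A ratio well below one will mean that this hybrid prefers methylmalonyl-CoA and is unsuitable as built. That verdict applies to the whole module and does not identify which domain is responsible.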